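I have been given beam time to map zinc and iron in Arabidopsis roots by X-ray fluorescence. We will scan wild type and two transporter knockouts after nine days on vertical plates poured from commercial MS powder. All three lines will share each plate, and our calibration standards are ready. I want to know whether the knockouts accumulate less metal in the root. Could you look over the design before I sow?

Change the medium first. Commercial MS can contain citrate, a chelator missing from the standard formula. Around 50 µM can lower seedling iron and open a zinc gap between genotypes. Shared plates cannot cancel an effect that differs by genotype, and X-ray fluorescence will not reveal the citrate.

1. Prepare standard MS from individual salts, supplying 100 µM iron with EDTA and 30 µM zinc. Check that your additives contain no citrate.
2. Divide the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.
3. Grow all lines on at least three plates per medium, and scan roots of identical age.
4. Calculate knockout-to-wild-type ratios for each metal, and test the genotype-by-citrate interaction with plates as replicates.

Steady ratios suggest that citrate matters little here. Report a gap that changes with citrate as conditional, stating the concentration. The evidence is limited to seedling metal content in one mutant, so let this series show whether your roots respond.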